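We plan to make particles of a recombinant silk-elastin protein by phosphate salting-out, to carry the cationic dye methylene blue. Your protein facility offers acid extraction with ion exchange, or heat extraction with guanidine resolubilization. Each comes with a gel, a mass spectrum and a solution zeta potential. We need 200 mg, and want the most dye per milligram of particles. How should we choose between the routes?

Everything on our certificate describes free molecules, whereas your goal concerns what they become once packed together. Two preparations can be chemically alike yet differ in conformation, and that probably affects both how tightly they assemble and which charged groups remain accessible.

Choosing our more negative solution could therefore hand you the poorer carrier. With a recombinant silk, acid extraction without guanidine can give the less negative solution but spheres about twice as negative, which load around 1.7 times as much doxorubicin. That is preliminary even for silk. For your hybrid and dye it is only grounds for suspicion, and I cannot say which route will win.

Order a small lot by each route and decide from the particles. Form them at matched protein concentration, starting with one volume to ten of 2 M potassium phosphate, pH 8. Measure their zeta potential in 10 mM NaCl and examine them by electron microscopy. Incubate 1 mg overnight in 1 ml of 25 µg/ml dye and calculate uptake from the supernatant.

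If the acid lot wins, keep it as it is. Precipitating silk with 20% ammonium sulfate, redissolving in 6 M guanidine thiocyanate and dialysing gives smaller, smooth spheres, but its effect on charge and loading is unknown. Should you try that, remeasure both before ordering the full 200 mg.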